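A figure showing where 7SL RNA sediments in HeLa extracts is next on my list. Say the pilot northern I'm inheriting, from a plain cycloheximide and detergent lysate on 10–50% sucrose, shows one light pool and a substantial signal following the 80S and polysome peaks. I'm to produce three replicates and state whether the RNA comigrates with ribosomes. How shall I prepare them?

The standard choice is a native gradient, whose weakness is that it can leave a ribosome-associated small RNA entirely in the light fractions. That matters when a target appears only near the top and someone takes this as evidence against association. In that situation I would titrate formaldehyde on the cells.

Here, though, 7SL already follows the 80S and polysome peaks in an unfixed extract, and comigration is all I've been asked about. The preparation preserves what I need to see. Fixing would broaden the peaks and add work without helping to answer the question.

So I'll grow three independent cultures and keep the pilot's cycloheximide treatment, lysis buffer and spin. I'll collect equal fractions while recording absorbance, extract the RNA and load the same proportion of each on the northern. Dividing each band by the summed signal gives the distribution, which I'll plot beneath the trace with the light pool included. The legend will give the mean percentage comigrating with monosomes and polysomes under native conditions, with its spread across replicates.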